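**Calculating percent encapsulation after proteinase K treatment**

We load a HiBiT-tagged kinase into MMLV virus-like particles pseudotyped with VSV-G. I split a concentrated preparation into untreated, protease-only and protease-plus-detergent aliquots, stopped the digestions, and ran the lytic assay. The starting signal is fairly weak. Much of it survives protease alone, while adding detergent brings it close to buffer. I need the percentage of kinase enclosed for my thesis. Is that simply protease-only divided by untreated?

That ratio could show high encapsulation for particles with no kinase inside. Untagged MMLV/VSV-G particles can generate lytic signal that neither buffer nor untransfected medium shows. If it comes from internal proteins, it could survive protease and vanish once detergent opens the membrane, exactly as cargo would. Its origin has not been established, so you have to see how it behaves in your own digestion.

1. Prepare particles containing the kinase without its tag, side by side with tagged particles. Aim for three independent preparations, all concentrated alike.
2. Use a p30 capsid ELISA to measure input before digestion.
3. Put both kinds through all three treatments and inactivate the protease fully. Each treatment needs its own untagged value, since digestion may change the background.
4. Load neat, tenfold-diluted and hundredfold-diluted samples onto a shared plate with standards and buffer.
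5. For each treatment, take buffer-corrected values within the linear range and compute S = T − U × (Pt/Pu). This is the tagged reading minus the untagged reading, with the latter scaled by the ratio of tagged to untagged particle input.
6. Require S to clear three standard deviations of the equally treated untagged preparations at that input. Use the spread between preparations, because repeat wells understate it. Only passing values should be converted to amounts with the standards.
7. If both untreated and protease-only samples pass, percent protected is 100 × protease-only amount/untreated amount. Specific signal should disappear with protease plus detergent.

If the untreated sample fails, write that the kinase was undetected above particle background and give no percentage. If only the digested sample fails, you have detected kinase but have not shown that any is enclosed.

The correction would be minor with readings around a hundredfold above untagged particles, but yours are weak. Blot for the kinase too, since tidy replicates and linear dilutions cannot identify what is producing the light.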